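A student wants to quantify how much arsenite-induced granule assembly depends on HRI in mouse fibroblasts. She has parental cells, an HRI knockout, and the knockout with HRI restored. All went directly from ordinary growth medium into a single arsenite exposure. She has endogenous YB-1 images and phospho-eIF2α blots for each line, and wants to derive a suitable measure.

Pretreatment with C16, actinomycin D or an earlier stress can suppress granules while shifting nuclear RNA-binding proteins into the cytoplasm. These cells came straight from growth medium, with HRI removed genetically, so the ordinary comparison applies.

HRI phosphorylates eIF2α, polysomes release mRNA, and YB-1 concentrates in the resulting granules. Each granule pixel contains background plus concentrated marker, giving S = total granule area × (mean granule intensity − surrounding cytoplasmic intensity). Average S across cells and report 1 − S(knockout)/S(parental). Reduced phosphorylation and granules, both restored by rescue, support HRI dependence.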